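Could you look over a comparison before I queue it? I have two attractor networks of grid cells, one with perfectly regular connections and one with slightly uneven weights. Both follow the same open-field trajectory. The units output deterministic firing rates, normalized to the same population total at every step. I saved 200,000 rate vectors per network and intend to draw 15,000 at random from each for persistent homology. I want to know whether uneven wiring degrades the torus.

Data like these arise when velocity input pushes a pattern of activity around a network and the program saves its state at each step. Every vector is an exact reading of that state.

Spiking data are less straightforward. In recordings, the busiest moments probably mark reliable oscillation peaks, whereas in plain Poisson simulations they reflect chance spikes. Random and high-activity sampling can rank those two in opposite orders, so comparing them calls for both rules and an oscillating control. Your networks have no spiking noise, and their total activity is fixed. No step is busier or more reliable than another, so your random draw is appropriate.

Go ahead with 15,000 vectors, using the same time indices in both networks. Keep six principal components, reduce to 1,200 points by density, and compute barcodes through H2. Compare how far the two longest H1 bars and the longest H2 bar stand above the rest, and confirm that they coexist. Repeat with fresh draws and fresh uneven weights to see whether any degradation is consistent.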